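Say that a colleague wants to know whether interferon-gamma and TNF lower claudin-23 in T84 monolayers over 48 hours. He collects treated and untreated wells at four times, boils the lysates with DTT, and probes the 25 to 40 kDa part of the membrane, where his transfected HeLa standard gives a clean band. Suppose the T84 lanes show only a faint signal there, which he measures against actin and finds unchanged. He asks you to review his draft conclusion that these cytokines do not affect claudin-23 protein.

Identify the endogenous band by knockdown on an uncut membrane, and then redo the time course using that band. In boiled, reduced T84 samples, claudin-23 runs at about 130 kDa, although transfected HeLa cells give the predicted 32 kDa. Why they differ is unresolved. His strip excludes the leading candidate, and nothing yet ties the faint signal he measured to claudin-23. An unrelated band could stay flat however strongly the protein responded.

He should proceed as follows.

1. Prepare T84 cells with two independent claudin-23 shRNAs, in separate cultures, and a non-silencing control. Harvest all three together, three to four days after confluence.

2. Lyse in RIPA buffer containing protease and phosphatase inhibitors, and add LDS sample buffer with 100 mM DTT. Heat half of each sample at 100 °C for 10 minutes and warm the remainder to 37 °C.

3. Run the halves together at 20 μg per lane, with separation and transfer suited to roughly 15 to 250 kDa. Probe and image the full membrane.

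4. Select the band that drops with both shRNAs. Immunostaining should drop too. If the band sits high only in boiled samples, suspect aggregation and use unboiled samples from then on. If no band drops, check the knockdown by qPCR before blaming the antibody.

5. Repeat the cytokine treatment with that sample preparation. Start all wells at the same confluence and differentiation, and keep an untreated well for every time point, because claudin-23 rises as intestinal cells differentiate.

6. Image whole lanes without saturation. Divide the identified band's intensity by the loading control, and then divide each treated value by the untreated value from the same time.

He should replace the draft conclusion with one based on those ratios, describing the measured signal as a knockdown-sensitive band and giving its apparent mass and preparation.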